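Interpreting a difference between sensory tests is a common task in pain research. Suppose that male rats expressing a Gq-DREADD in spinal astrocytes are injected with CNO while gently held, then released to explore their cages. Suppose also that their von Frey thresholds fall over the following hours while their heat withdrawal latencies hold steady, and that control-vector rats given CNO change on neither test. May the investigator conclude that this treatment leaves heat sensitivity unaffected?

A negative result deserves suspicion when astrocytes are activated under anesthesia, since dosing untouched male rats under deep isoflurane eliminates the mechanical hypersensitivity that would otherwise follow. Here the animals are awake and moving from the moment of injection. Their mechanical response, absent in the controls, also shows that activation worked. Unchanged heat thresholds are the expected outcome of this treatment, and no comparison of dosing conditions is needed. The investigator should give the heat estimate with its confidence interval and report mechanical hypersensitivity with no detectable change in heat sensitivity.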